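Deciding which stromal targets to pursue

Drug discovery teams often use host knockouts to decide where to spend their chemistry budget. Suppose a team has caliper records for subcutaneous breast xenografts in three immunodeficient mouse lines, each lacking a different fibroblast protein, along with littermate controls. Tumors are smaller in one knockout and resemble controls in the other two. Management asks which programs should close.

Test the two apparently inactive targets in the mammary fat pad before closing either program. A stromal gene can influence growth there without detectably changing flank tumors. Retain the flank too, since other host effects, including strain differences, may appear only there. Evidence for these patterns is sparse, so check each target directly. Randomize knockouts and controls between sites at one cell dose, test the genotype-by-site interaction on log volume, and estimate each site's ratio. Drop a target for lack of growth effect only when both confidence intervals exclude a worthwhile reduction.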